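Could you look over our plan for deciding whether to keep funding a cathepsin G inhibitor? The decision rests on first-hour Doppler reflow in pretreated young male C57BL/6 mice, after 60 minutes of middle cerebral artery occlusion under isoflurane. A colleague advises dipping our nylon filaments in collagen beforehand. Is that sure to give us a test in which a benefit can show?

Yes, in those mice and with that timing. Without collagen, vehicle animals recover roughly 85% of baseline flow, so you could abandon a good compound. With it, they reach only about a third, and inhibiting cathepsin G beforehand improves that recovery. Your particular molecule still has to prove itself.

Heat-blunt 6-0 nylon, dip it repeatedly in 1 mg/ml collagen suspension, and air-dry it to leave about 5 µg. Budget care for roughly doubled infarct volumes, and base the funding decision on drug versus vehicle with coated filaments throughout.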